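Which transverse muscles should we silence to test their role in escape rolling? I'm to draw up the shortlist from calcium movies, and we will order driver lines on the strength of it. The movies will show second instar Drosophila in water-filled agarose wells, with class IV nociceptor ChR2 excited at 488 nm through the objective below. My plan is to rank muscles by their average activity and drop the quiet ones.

I could discard a good candidate that way. Although rolling goes both ways about equally, this lighting shows the facing muscles contracting roughly four times in five, so transverse muscles working in the opposite phase may look quiet. I'll tally phases across about 20 rolls. If few show relaxation, I'll gather more, guessing six rolls for each view needed. Lighting from above or triggering the downstream Goro neurons has yet to be shown to help, so either would need a recount. No muscle leaves my list until I've examined it in relaxing views too.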